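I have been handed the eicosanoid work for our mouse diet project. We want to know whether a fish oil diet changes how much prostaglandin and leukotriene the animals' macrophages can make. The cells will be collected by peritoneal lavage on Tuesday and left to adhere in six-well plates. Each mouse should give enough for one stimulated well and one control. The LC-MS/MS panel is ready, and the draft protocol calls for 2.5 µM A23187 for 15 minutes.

With only one stimulated well per animal, I should be sure of the trigger. Ionophore can be weak in mouse macrophages grown from bone marrow with M-CSF and then polarised. In those cells I would use sterile-filtered Staphylococcus aureus-conditioned medium at 1% v/v for 3 hours, which tends to give substantially more cyclooxygenase and lipoxygenase products.

Mine come straight from the peritoneum, though, and peritoneal macrophages respond well to ionophore. The draft can stand, so this is what I will do.

1. I will match the diet groups by sex and process animals from both groups together, so that neither sex nor handling masquerades as a diet effect.
2. I will wash off unattached cells and give each well 1.5 mL PBS containing 1 mM calcium chloride, since the ionophore needs calcium to carry.
3. One well per mouse will get 2.5 µM A23187 and the other the same amount of solvent, for 15 minutes at 37 °C. A well with stimulus but no cells will be my blank.
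4. I will move each supernatant into 3 mL ice-cold methanol containing deuterated standards, then check the cells' viability and measure their protein.
5. After more than 2 hours at −20 °C, I will centrifuge, acidify, extract on C18 and run the panel.
6. For each product class, I will divide the stimulated amount per milligram of protein by the corresponding control amount. Once that confirms induction, I will compare the diets, counting each mouse as one replicate.

Experience with these stimuli varies between laboratories, so I will look at the first animals' chromatograms before collecting the rest. Prostaglandins and leukotrienes standing clearly above control and blank are all I need to carry on with A23187.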